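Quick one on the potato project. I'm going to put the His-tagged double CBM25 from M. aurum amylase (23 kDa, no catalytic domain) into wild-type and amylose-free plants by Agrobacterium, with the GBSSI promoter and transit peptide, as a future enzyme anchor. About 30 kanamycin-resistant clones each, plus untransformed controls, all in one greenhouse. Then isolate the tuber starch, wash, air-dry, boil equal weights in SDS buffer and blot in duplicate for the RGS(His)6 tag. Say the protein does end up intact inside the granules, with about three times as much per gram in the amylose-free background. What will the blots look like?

Boiling gelatinises potato starch within minutes, while SDS unfolds the binding domains and releases the protein. Buffer could run short because swollen starch traps liquid, especially without amylose. Recovery would have to be threefold worse in that background to erase the difference, which is unlikely with roughly 20–30 μl of buffer per milligram and equal fractions loaded.

At an illustrative 10–100 μg of protein per gram, extract from roughly 0.5 mg of starch supplies 5–50 ng. That is readily detectable and far below membrane capacity, roughly 100 μg per square centimetre. Long exposures could saturate, but shorter ones will preserve the contrast.

The anchor might also alter granule size or melting. However, it would represent only about 0.01% of the mass at the upper estimate, and a shift of a few degrees from roughly 65°C would hardly affect extraction at 100°C.

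The blots should therefore show a tagged band near 23 kDa, with the transit peptide removed, averaging roughly three times stronger in amylose-free transformants. Intensities will vary with insertion site, so some clones may be blank and the two series may overlap. Untransformed controls should lack the band.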